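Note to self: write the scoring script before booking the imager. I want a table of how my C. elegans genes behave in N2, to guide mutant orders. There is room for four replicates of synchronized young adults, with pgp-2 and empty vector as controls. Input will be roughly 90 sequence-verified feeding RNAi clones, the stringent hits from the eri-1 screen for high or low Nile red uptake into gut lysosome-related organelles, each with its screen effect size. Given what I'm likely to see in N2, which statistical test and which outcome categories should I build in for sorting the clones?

My screen effects came from eri-1, which has enhanced RNAi, and the new ones will come from N2. The same clone may therefore produce less knockdown, and Nile red cannot distinguish that from a gene that does not matter. The intestine responds well to feeding RNAi, so many clones may hold up, but genes needing deep depletion or acting in neurons could go quiet. A good pgp-2 result would show only that one strong intestinal target responds.

These hits were also chosen for extreme values, so their effects should shrink on average even in eri-1. Sequence verification rules out mistaken clones, but neither source of shrinkage. I should expect weaker effects, possibly many undetectable with four replicates. Calling those false positives would discard genes whose mutants could be striking, since a mutant does not depend on RNAi efficiency. Calling them eri-1-specific would also overreach, because strain is confounded with run and selection.

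Rerunning eri-1 alongside would help separate those explanations, but would double the imaging or halve my replication. For ordering mutants, I can manage without that distinction, provided an N2 result can promote a gene and silence cannot eliminate it.

Worms on one plate share their conditions, so my unit will be the replicate's mean log intensity. I will fit a linear model with clone and replicate block, compare each clone with empty vector by a two-sided moderated t-test, and control the false discovery rate at 5%. Sharing variance information across ninety clones helps with so few replicates. The table will show each effect and confidence interval beside its screen value, without requiring them to match.

I will build in three categories: confirmed in N2, for a significant change in the screen direction; reversed, for a significant opposite change; and unresolved by N2 RNAi, for everything else. Confirmed genes get the first orders, ranked by effect size. Unresolved genes stay eligible, ranked by screen strength, and the script will never label them negative.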